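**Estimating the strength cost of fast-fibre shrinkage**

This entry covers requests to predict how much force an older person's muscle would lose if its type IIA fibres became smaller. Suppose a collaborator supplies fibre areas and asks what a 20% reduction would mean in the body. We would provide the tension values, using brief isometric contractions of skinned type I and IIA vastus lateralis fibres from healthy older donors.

1. Measure at 37°C, because cool tensions would bias the prediction. With this full procedure, both types withstand about three minutes of maximal activation.
2. Fix with glutaraldehyde and clip at points 1–2 mm apart to secure the ends. Set sarcomeres to 2.65 µm.
3. Keep this activating recipe, since it may aid survival: 20 mM BES, 15 mM creatine phosphate, creatine kinase, 5 mM each of EGTA, phosphate and ATP, and 1 mM each of free magnesium and dithiothreitol (pCa 4.5, pH 7.0, ionic strength 175 mEq).
4. Begin at 15°C, as bench experience favours. Pre-activate for 30 seconds (0.5 mM EGTA, pCa 8), activate, relax and reset length.
5. Warm over 1–2 minutes and re-zero to remove drift. Pre-activate, activate and record tension, limiting any oscillation to 0.05% of length.
6. Exclude fibres losing over 10% of tension, since they are deteriorating. Expect to keep about 95%, and type them by SDS-PAGE.
7. Multiply each type's total area by its 37°C tension to obtain its force. Report the predicted fractional loss as 0.20 × F(IIA)/[F(I) + F(IIA)].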